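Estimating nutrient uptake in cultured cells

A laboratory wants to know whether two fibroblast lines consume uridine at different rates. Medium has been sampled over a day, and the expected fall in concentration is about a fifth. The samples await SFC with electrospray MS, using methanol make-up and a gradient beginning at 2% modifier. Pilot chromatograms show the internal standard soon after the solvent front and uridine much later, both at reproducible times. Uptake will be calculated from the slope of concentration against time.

A slope fitted without further checks could miss the uptake or rank the two lines wrongly. Each concentration depends on the area of a standard that elutes in CO2-rich mobile phase, where the electrospray can pulse. Neither make-up flow nor reproducible retention rules this out. For independent errors, relative standard deviations combine as follows.

RSD(ratio) ≈ √(RSD(uridine)² + RSD(standard)²)

An affected standard can vary by well over a tenth between injections, which approaches the whole change being sought. The most useful precaution is to begin the gradient just below the modifier level that the analyte requires, before running the time course.

1. Scout to 50% modifier. A reasonable first system is a hybrid-silica diol column at 40 °C with 20 mM ammonium formate in methanol, although it may miss some amino acids and organic acids if these are also wanted.
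2. Determine the composition at which the first analyte elutes, correcting for gradient delay.
3. Set the start a few points beneath it, for example at 12% for elution at 16%.
4. Inject spiked medium about six times from each of the old and new starts. Compare RSDs for the standard alone, uridine alone and their ratio. Variation restricted to early peaks suggests pulsing, particularly when their UV areas are constant.
5. Verify that uridine remains resolved and the standard stays clear of the front. If the standard is unretained, or the ratio is less precise than uridine's own area, use isotope-labelled uridine instead.

The replicate check matters because the benefit has only preliminary support and depends on the column and interface. The higher start is also unsuitable if other targets need low modifier levels to separate.

Once the ratio's scatter is small beside the expected depletion, calibrate and measure the samples. Fit a slope for each culture, convert it to uptake using medium volume and cell number, and compare the lines across independent cultures.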